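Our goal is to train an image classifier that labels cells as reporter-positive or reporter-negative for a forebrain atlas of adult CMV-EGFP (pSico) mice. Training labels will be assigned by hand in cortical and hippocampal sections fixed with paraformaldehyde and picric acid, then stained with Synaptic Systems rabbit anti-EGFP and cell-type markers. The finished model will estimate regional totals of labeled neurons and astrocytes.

Training and atlas sections will be heated before primary antibody in 0.1 M Tris, pH 8.0, containing 50 mM glycine (80°C, 15 minutes). Without this treatment, astrocytes in this tissue stain faintly although many neurons are bright, and with it they stain far more strongly. Labels drawn from unheated material would teach the classifier to call expressing astrocytes negative.

Transgene-negative sections will receive the same heating, GFAP co-stain and acquisition settings. Annotators will mark an astrocyte positive only above that reference, and unheated images will be excluded from astrocyte training.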